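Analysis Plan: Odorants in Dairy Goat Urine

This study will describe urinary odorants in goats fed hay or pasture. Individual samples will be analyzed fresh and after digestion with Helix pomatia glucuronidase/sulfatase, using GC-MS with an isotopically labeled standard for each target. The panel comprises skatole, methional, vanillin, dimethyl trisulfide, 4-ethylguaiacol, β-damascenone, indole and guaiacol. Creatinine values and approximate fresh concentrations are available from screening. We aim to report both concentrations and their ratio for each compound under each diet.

The customary approach is to increase spikes only for compounds with a conjugation site. However, methional, dimethyl trisulfide and damascenone can rise tenfold or more without an obvious one, leaving digests underspiked and above calibration. We will therefore base every spike on measured release.

1. Initial multipliers will be about 3 for skatole, 10 for methional and vanillin, 15 for dimethyl trisulfide, 25 for 4-ethylguaiacol, 30 for damascenone, and 600 for indole and guaiacol. These reflect sparse human evidence and serve only to start the pilot.

2. We will prepare two standard mixtures. Fresh spikes will equal expected fresh concentration × urine volume. Digest spikes will equal expected fresh concentration × digested urine volume × multiplier.

3. Fresh analyses will use 50 mL of urine. Digests will contain 10 mL urine, 10 mL acetate buffer and 0.2 mL enzyme (at least 100,000 units/mL), held at pH 5 and 37 °C for 15 hours.

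4. Digests will receive standards after incubation, since earlier addition may alter results for reactive compounds. All spiked samples will be stirred with dichloromethane for 30 minutes and isolated by solvent-assisted flavor evaporation.

5. Before the main series, we will pilot several goats per diet, derive our own multipliers, and bring analyte-to-standard ratios close to 1:1. Curves will span 1:5 to 5:1. Samples outside that interval will be repeated from reserved urine with revised spikes.

6. Peak purity will be reassessed in digests, where newly abundant compounds can hide trace targets.

7. Unexpected rises will be checked against urine incubated without enzyme, enzyme incubated in buffered water, and digests containing azide to suppress bacteria.

8. We will report creatinine-normalized medians and their treated-to-untreated ratios by diet. Gains in the two sulfur compounds and damascenone will be described as released or formed during treatment, as their precursors remain unidentified.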